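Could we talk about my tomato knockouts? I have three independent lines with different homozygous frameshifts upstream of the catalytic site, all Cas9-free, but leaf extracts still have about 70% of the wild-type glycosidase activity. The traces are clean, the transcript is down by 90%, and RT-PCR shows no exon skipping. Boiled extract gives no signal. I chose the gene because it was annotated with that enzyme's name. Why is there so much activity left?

Most likely, other enzymes supply most of the activity. Your knockouts look convincing, but tomato glycosidases come in large families, and annotation doesn't establish which dominates in leaves. Artificial substrates such as nitrophenyl glycosides also pick up unrelated hydrolases. Your gene may simply contribute the missing 30%.

I'd pull the family from Sol Genomics, rank members by leaf expression and check the leaders by qPCR in mutants and wild type. Increased expression would suggest the second possibility, compensation by a paralog.

Meanwhile, compare extracts across pH 4 to 7.5, ideally with the natural substrate. Include a 1 M NaCl extract of the pellet, since you could be discarding a wall-bound enzyme.

Then silence or edit the best candidates in your knockout background. If none stands out, fractionate the remaining activity and identify it by mass spectrometry.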